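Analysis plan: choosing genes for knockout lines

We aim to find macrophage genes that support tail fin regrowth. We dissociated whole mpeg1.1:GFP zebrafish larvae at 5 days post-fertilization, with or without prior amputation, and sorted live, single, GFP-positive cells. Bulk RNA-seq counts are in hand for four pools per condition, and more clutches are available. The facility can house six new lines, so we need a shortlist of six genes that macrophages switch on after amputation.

Ranking by fold change is customary, but could spend our knockouts on other cells' genes. Several other populations transcribe *mpeg1.1* at this age, passing both GFP and autofluorescence gates. Measured expression is (1 − f)M + fC, where f is their RNA share, M is macrophage expression and C is theirs. If amputation raises f, unregulated genes can look induced.

1. Screen the libraries for metaphocytes (*cldnh*, *epcam*), dendritic-like cells (*flt3*, *spock3*), NK-like cells (*eomesa*, *gata3*) and neutrophils (*mpx*, *lyz*). Flag candidates that rise alongside any marker set.
2. Most importantly, establish identity independently before choosing genes. Cross in a red *mfap4* reporter, set gates with nontransgenic, single-color and fluorescence-minus-one controls, and collect double-positive cells.
3. Validate this remedy, which is unproven in our fish. Compare double-positive, GFP-only and total GFP-positive cells by qPCR, watching dendritic-like markers especially. Count remaining contaminants by in situ hybridization and check for discarded macrophage subsets.
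4. Fix the gates, repeat the comparison and shortlist genes that remain induced.

If validation fails, we will rank from single-cell sequencing, summing macrophage counts per biological replicate.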